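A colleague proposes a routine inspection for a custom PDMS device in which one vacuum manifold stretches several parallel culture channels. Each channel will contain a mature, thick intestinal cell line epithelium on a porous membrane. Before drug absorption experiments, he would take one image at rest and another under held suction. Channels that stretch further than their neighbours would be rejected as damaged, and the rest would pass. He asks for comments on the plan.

This inspection risks passing a bare channel. Mature Caco-2 produces no discernible change in held stretch, although it adds about half to the recoil time constant. That delay probably reflects how firmly the tissue is interconnected.

He should replace the image pair with a film of sudden venting from roughly 10% strain, within the linear pressure range. Focused on the resting plane, he can start at ten frames per second for five seconds, extract crosswise strain from the pores, and compute τc = −1/slope from ln(strain) versus time.

Because labs obtain differing results, the device needs its own trial. With the manifold and tubing fixed, he should time repeated releases in three or four mature devices and a coated empty one, before and after sham flushing, then an hour after trypsin with the cells washed out. If cell removal alone shortens τc beyond the scatter, he should compare it with permeability over graded damage.

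Once both tests pass, he can screen channels against the cell-free baseline. Barrier acceptance for the absorption experiments should still rest on a permeability assay.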